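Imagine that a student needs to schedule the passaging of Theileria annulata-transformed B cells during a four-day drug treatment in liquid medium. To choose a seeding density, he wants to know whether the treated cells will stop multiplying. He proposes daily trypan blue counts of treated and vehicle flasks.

Question 1. When do host counts give the wrong answer in these cultures?

They can mislead when used to declare a drug inactive against Theileria, because parasite load can fall while the cells divide normally.

Question 2. Does that affect this student?

No. His question concerns multiplication in liquid medium, so host growth is itself the outcome.

Question 3. How should he proceed?

He should seed replicate flasks equally, count live cells each day, and compare the treated and vehicle growth curves. He should then set his seeding density and passage schedule from those curves.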